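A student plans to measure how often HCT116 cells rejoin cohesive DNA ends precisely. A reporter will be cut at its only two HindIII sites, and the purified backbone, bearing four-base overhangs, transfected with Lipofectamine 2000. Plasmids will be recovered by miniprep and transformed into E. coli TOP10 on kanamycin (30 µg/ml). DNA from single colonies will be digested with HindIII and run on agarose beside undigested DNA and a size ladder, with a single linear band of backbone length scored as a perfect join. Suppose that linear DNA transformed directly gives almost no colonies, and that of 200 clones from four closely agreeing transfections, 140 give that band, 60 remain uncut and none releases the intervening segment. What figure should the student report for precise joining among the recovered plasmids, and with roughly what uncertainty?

The student should report 70% precise joining among recovered plasmids, with a 95% confidence interval of roughly 63–76%.

The estimate is 140/200, and its binomial standard error is √(0.7 × 0.3/200), or about 3.2 percentage points. Pooling is reasonable because the four transfections agree closely.

A gel cannot resolve a change of a few bases, so could imperfect joins be hiding among the 140? For that to happen, they would have to retain an intact AAGCTT, because the enzyme checks the junction sequence. Precise ligation restores this site, whereas filling in or trimming the overhangs almost always destroys it, giving uncut clones like the other 60. A deletion that happened to recreate the site while leaving the backbone nearly full length would be too rare to shift the estimate appreciably.

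The controls also support the scoring. No clone releases the intervening segment, so uncut parental reporter is not contributing, and linear DNA gives almost no colonies, so the joins were essentially all made in the HCT116 cells.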